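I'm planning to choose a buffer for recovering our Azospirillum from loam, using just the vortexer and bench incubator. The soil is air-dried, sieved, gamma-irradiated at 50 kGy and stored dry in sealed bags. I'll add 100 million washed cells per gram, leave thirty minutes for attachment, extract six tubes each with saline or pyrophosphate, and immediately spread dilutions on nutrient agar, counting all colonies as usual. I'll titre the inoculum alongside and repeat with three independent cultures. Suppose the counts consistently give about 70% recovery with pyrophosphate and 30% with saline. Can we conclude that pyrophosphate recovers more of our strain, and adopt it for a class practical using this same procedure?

Your comparison depends on the colonies coming from the cells you added, since nutrient agar will also grow many soil organisms. A dose of 50 kGy normally leaves few or no viable cells, and dry, sealed storage gives survivors no opportunity to multiply. Your two recoveries differ by 40 million colony-forming units per gram. Even if pyrophosphate released thousands of surviving spores per gram, they would vanish at the dilutions you will count.

Once added, your cells could multiply, die or attach. Thirty minutes is too short for appreciable growth of washed Azospirillum, even with nutrients released by irradiation. Some might die on contact with the soil, but both sets of tubes are treated identically until extraction, so that cannot explain the difference. The parallel titre accounts for variation in the viable inoculum.

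During extraction, cells can remain on particles that settle, or travel together on an aggregate that produces only one colony. Pyrophosphate disperses soil and could reduce both losses. It might also preserve viability differently from saline. Your counts cannot separate those mechanisms, but each is a real difference in the recovery of countable cells, which is what you need from the buffer. Carryover onto the agar should be negligible after serial dilution, and immediate plating leaves little time for growth in either extract.

Finally, six tubes per buffer capture extraction and plating variation, while three independent cultures guard against one unusually sticky or fragile preparation. A consistent gap of 70% against 30% is well beyond ordinary counting error.

So yes, you can conclude that pyrophosphate recovers more of your strain as colony-forming units from this loam under these conditions. The risk that background organisms or handling produced that advantage is very small, and you can adopt it for the practical using the same procedure.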